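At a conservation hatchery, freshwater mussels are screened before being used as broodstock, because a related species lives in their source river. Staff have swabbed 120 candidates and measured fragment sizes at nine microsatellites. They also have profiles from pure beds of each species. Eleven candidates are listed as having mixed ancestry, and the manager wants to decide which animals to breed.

Each fragment size records a number of repeats, which drifts up and down through copying errors over generations. Two mussel species can thus acquire matching fragments without mating. An animal that happens to inherit several such matches looks partly foreign, and nine loci offer little evidence to the contrary.

It follows that even wholly pure broodstock will produce a list of rejects, of expected length 120 × f, where f is the chance of a false hybrid label. NewHybrids can have an f of roughly a tenth on panels this size. That would give twelve rejects, so the eleven might include no hybrids of any class.

This rate is not established for mussels. Obtain yours by building artificial pure and crossed genotypes from the reference beds, screening them like the candidates, and counting the share of pure ones rejected. Only a clear excess over 120 × f points to interbreeding. Check that the same mussels stand out in a two-cluster Structure analysis and when the sample is subdivided. House them separately as unresolved, ideally until thousands of SNPs show whether their ancestry is really mixed.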